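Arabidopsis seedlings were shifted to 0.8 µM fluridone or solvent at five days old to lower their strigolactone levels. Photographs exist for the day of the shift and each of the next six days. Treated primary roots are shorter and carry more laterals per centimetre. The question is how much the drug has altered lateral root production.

Every lateral arises on tissue formed either before or after transfer. Call these counts A and B, and the corresponding lengths a and b. Whole-root density is then (A + B)/(a + b).

Fluridone moves three terms. It raises A, apparently because auxin climbs temporarily during the first day. It lowers B, and it reduces b by slowing elongation.

Let Δ mean treated minus control. The total changes by ΔA + ΔB, a positive plus a negative, which can be near zero. Unchanged totals therefore cannot show that shortening explains the density. Using B/b fails too, since it omits A. Only measuring A separately exposes the induction, and a count has no denominator to shrink.

The procedure follows. Locate each original tip from the first photograph. Measure A, B, a and b at three to four days, and compare each with its solvent counterpart. Repeat across the series to confirm the timing, because day six combines early auxin excess with later carotenoid deficiency. For overall density, divide A + B by the distance from the root–shoot junction to the youngest emerged lateral, excluding the bare tip.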